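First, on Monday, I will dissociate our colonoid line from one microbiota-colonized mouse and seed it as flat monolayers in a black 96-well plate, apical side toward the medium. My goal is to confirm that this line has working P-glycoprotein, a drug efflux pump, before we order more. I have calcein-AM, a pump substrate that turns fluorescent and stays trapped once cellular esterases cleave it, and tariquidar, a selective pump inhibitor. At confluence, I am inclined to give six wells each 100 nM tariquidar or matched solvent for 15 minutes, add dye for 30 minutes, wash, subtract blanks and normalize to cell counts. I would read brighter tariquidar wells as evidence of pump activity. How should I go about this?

P-glycoprotein removes calcein-AM from the membrane before esterases can cleave it, so blocking a working pump should leave more calcein trapped and make the wells brighter. The pump sits on the apical surface, which here faces the medium, so both dye and inhibitor can reach it directly.

Could tariquidar brighten the wells by some other route? Its own fluorescence is an unlikely explanation, since only 100 nM is added, the wells are washed, and its main absorption lies well below the roughly 490 nm used to excite calcein. Solvent can alter membrane permeability, but both groups receive the same amount.

Other transporters deserve a thought, because colon cells also express BCRP and members of the MRP family. Tariquidar can inhibit BCRP, mainly at higher concentrations, but calcein-AM is a poor substrate for it. MRPs can export the dye, but tariquidar at this dose largely spares them, so their activity should be similar in both groups. They might shrink the signal, but they wouldn't create a tariquidar response. Meanwhile, 100 nM is within the range that inhibits P-glycoprotein, and 15 minutes is a reasonable head start.

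That leaves the amount of dye the cells can convert. More cells or more esterase would mean more fluorescence, but these wells come from one line, seeded together, and 45 minutes is too short for meaningful growth or differentiation. Normalizing to cell counts handles uneven seeding or losses during washing, and six wells per group will show the remaining scatter. Having only one donor mouse would limit a claim about mice or microbiota generally, but the question concerns just this line.

Go ahead as planned on Monday, and run the assay at confluence with the doses, timing and normalization you describe. I am confident that clearly brighter tariquidar wells would be good evidence of working P-glycoprotein, and enough to justify ordering more.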